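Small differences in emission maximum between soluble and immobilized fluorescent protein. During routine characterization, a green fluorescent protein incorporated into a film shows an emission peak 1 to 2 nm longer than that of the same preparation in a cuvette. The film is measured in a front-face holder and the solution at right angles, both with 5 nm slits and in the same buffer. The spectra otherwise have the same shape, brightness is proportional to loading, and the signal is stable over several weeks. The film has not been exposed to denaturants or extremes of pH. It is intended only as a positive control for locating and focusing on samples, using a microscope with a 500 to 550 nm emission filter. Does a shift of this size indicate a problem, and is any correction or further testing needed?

A shift of 1 to 2 nm does not indicate a problem, and no correction or further testing is needed. It is small relative to the 5 nm slits and has ordinary explanations:

- The two geometries differ in scattering and in reabsorption of the blue edge of the emission, which can move the apparent peak.
- The film gives the protein a slightly different local environment.

The unchanged spectral shape, proportional brightness and weeks of stability all indicate healthy protein, and the shift will make no practical difference through a 500 to 550 nm filter. Use the film as it is, storing it in the dark and moving to a fresh area if repeated focusing bleaches a spot.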